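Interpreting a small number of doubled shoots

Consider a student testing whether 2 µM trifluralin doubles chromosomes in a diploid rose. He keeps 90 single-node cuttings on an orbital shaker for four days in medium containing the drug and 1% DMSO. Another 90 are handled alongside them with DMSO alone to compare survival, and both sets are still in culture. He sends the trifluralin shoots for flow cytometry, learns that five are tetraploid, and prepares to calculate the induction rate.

The DMSO shoots must go through the cytometer too. Diploid parentage and axillary origin do not guarantee that they stayed diploid, because shaking in liquid with solvent can itself yield tetraploids and mixoploids. This background is poorly documented, but could be as large as his entire yield.

He should test one shoot per surviving control cutting, tallying mixoploids separately. The drug's estimated contribution is (5 − c)/90, where c is the number of control tetraploids. He should add a confidence interval and apply Fisher's exact test. Without a clear excess, trifluralin's effect remains unproven.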